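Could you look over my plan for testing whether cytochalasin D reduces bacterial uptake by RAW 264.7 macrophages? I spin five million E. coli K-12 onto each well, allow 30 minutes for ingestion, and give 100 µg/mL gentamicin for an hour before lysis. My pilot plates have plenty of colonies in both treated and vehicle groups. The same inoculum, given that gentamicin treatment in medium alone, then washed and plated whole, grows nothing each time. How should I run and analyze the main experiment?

This kind of assay misleads when enough bacteria survive outside the cells to rival the number inside. That is a risk with Bordetella bronchiseptica, where cytotoxicity favors a short treatment, recovery is tiny, and killing can require around 1 mg/mL. Your whole inoculum repeatedly gives no colonies after treatment, so your present dose is doing its job. Keep it, and keep the spin, which is routine for a noncytotoxic laboratory strain.

1. Prepare inhibitor and vehicle wells in triplicate, with equal cell numbers and matched solvent.
2. Plate dilutions of the inoculum to measure input.
3. Centrifuge, allow ingestion and treat with 100 µg/mL for the hour as planned.
4. Wash, make sure the inhibitor has not detached the monolayer, then lyse and plate dilutions.
5. Express recovery as 100 × recovered colony-forming units / input colony-forming units.

Repeat on at least three separate days. Divide treated by vehicle recovery within each day, and report the geometric mean ratio with its confidence interval. You can read a ratio clearly below one as reduced uptake in the usual way.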